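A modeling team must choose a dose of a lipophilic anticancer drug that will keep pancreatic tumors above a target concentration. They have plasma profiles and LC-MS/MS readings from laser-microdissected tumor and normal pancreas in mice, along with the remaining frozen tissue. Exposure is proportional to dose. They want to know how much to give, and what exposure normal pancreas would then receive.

First assay homogenates of both tissues from the same mice. Handling losses and incomplete extraction, which spiked standards miss, make microdissection read M = f × C, where C is the homogenate concentration. Hence each tissue's f is the geometric mean of M/C, and its corrected concentration is M/f.

Proportionality then gives required dose = tested dose × target × f(tumor) / M(tumor), using trough readings. Ignoring f inflates that dose by 1/f. Correct pancreas with its own factor before scaling, because unequal recovery can reverse which tissue appears more exposed. Propagate both uncertainties.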